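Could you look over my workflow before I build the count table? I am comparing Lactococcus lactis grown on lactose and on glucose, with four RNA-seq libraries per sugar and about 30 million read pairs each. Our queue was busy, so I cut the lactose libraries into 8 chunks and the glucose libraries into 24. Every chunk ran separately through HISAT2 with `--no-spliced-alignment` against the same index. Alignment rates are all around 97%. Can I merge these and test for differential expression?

Merge the chunks for each library and analyze them as usual. Your unequal chunk counts do not call for realignment, because you ran with `--no-spliced-alignment`.

Chunking matters when HISAT2 performs its default spliced alignment and reuses splice sites discovered in earlier reads. Each chunk then learns fewer junctions than a whole run would, apparently misses some alternative placements, and reports some multimapped reads as unique. Had you been doing that with human RNA, using 8 chunks for one condition and 24 for the other could have biased the comparison while barely changing the alignment rate. Your command turns spliced alignment off, as suits a bacterium, so no junctions are learned and no chunk has a different set to work with.

Here is how to proceed.

1. Confirm that every job finished and that the read totals in the chunk logs add up to the total for each library. Check that mates stayed together when you cut the files.
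2. Sort each chunk with `samtools sort`, combine the chunks of each library with `samtools merge`, and index the results. You should end up with eight BAM files, since chunks are not replicates.
3. Calculate each library's mapping statistics from summed counts. Averaging percentages can mislead if the chunks differ in size.
4. Check strandedness and ribosomal RNA content. Reads from the repeated ribosomal operons will often be multimapped, which is normal.
5. Count uniquely mapped fragments per gene, using one annotation and the correct strand setting for all libraries. Leave ribosomal genes out of the table.
6. Inspect a principal component plot for outliers or swapped labels.
7. Give the raw counts to DESeq2 or edgeR with sugar as the factor, and report fold changes with adjusted p-values.

Record the HISAT2 version and full command in your methods. You can interpret the unique counts just as you would for libraries aligned whole.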